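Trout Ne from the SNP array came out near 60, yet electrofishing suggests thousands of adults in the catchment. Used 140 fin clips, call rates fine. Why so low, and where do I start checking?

My first bet is that your clips include large sibling groups, especially if they came from fry in a few reaches. Check kinship with KING or COLONY. If a few families dominate, thin them and rerun as a sensitivity check, remembering that thinning can inflate Ne.

Next, run a PCA, because pooling tributaries or stocked and wild fish depresses LD estimates. Analyse any clusters separately. Physical linkage also lowers them, so use only between-chromosome SNP pairs in NeEstimator, with a 0.05 allele frequency cutoff.

If it stays near 60, it may be real, since a few spawners can produce most recruits. It may also describe just one tributary or, for a single cohort, that year's effective breeders. For a catchment figure, sample about 50 fish per tributary across reaches and ages.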